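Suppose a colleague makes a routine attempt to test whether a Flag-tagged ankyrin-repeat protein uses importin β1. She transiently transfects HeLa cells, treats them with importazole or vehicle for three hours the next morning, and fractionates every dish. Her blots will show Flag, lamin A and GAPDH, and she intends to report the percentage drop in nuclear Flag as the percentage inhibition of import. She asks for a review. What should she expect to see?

She should compare the proportion of signal lost from the nucleus with the proportion lost from the cytosol. In this system, importazole can weaken both bands even while it impairs import. The nuclear band of a protein relying on importin β1 can fall by about half while its cytosolic band falls modestly. The cause of that cytosolic decline is unknown. Her planned percentage could therefore exaggerate the defect, and a lack of cytosolic buildup would be no reason to discard the blot.

The experiment needs these revisions:

1. She should express a non-nuclear Flag protein in parallel dishes, to reveal nuclear background and any general loss.
2. Both sets should receive drug or vehicle for three hours, with 16 hours after transfection being a workable start. A possible first dose is 50 µM, though it may be toxic.
3. Before fractionating, she should count viable cells and reserve whole lysate, then blot both constructs against a total-protein stain. Findings on abundance vary between labs, and her protein may behave differently from the control. If viability or totals fall steeply, a lower dose or shorter exposure is the first thing to try.
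4. She should obtain N, nuclear Flag over lamin A, and C, cytosolic Flag over GAPDH, from three independent experiments.
5. She should calculate R = (N_drug / N_vehicle) / (C_drug / C_vehicle). This removes a uniform decline, although it cannot remove a compartment-specific one and is unreliable near nuclear background.
6. She can seek drug-free support through importin β1 co-immunoprecipitation and imaging of mutants that bind it poorly.

If totals hold steady and fractions are clean, nuclear loss with cytosolic gain shows redistribution. If her protein's total rises or parts from the control's, she should normalize to its own total and confirm by microscopy. If both totals drop alike, she should report impaired import only when R stays below one across repeats and the control lacks a similar nuclear loss.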